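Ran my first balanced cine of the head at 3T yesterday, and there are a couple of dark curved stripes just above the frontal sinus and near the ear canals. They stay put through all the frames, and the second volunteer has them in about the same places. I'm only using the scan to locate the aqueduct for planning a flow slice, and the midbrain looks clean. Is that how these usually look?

Yes, those sound like ordinary bSSFP banding artefacts. Air in the sinuses and mastoids distorts the field, and the signal drops wherever the offset reaches about 1/(2TR), or 125 Hz for a 4 ms TR. That is why they stay still and appear in similar places in both volunteers. With a clean midbrain, go ahead and plan your flow slice perpendicular to the aqueduct on the midsagittal image. The usual phase contrast sequence is a spoiled gradient echo, so it won't have these bands.

If one ever crosses the aqueduct:

1. Reshim with a small volume over the midbrain.
2. Shift the centre frequency by 50 to 100 Hz to move the band.
3. Use the shortest TR available to spread the bands farther apart.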